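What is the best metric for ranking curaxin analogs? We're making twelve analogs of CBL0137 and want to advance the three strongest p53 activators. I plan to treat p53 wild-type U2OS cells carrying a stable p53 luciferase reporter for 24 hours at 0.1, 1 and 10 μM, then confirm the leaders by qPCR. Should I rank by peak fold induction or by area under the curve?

Neither will rank p53 activation from those cells alone. CBL0137 turns on integrated p53 reporters without p53 and induces the endogenous targets largely without it, so qPCR can appear to confirm the wrong conclusion. My own hunch is that stripping nucleosomes lets paused polymerase proceed. The p53-independent reporter signal does track histone eviction, so if your analogs resemble their parent, you could end up ranking that instead.

Other people's results don't all agree, so find out in your U2OS line. Pool verified TP53 knockout clones and treat them alongside the parental cells for 24 hours. Include vehicle, each analog, 1 μM CBL0137 as a histone-evicting control, and etoposide, which should work only in the parent. Read luciferase and a few transcripts in both.

Tighten your dose spacing too. In wild-type HT1080, CBL0137 peaks narrowly at about 0.5–1.5 μM, and tenfold steps could miss a peak like that.

Report treated minus vehicle as well as fold induction for each genotype, since knockout can drop the baseline hundreds of times. Advance the analogs with the largest absolute response that is lost on removing p53.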